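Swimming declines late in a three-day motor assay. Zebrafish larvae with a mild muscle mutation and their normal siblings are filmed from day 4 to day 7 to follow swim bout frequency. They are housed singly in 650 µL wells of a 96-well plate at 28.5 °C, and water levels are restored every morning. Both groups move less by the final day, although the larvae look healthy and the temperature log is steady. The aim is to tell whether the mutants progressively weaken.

Possible cause: Open wells grow saltier as they evaporate, and each morning's water abruptly reverses the change and disturbs the larvae. Losing a quarter of the volume would raise concentration by a third. These swings may weaken behavior, but that explanation is untested.

Remedy: Repeat the assay in a sealed plate. Larvae of this age tolerate it, despite concerns about oxygen.

1. Load more larvae than you need, with embryo medium level with the rims.
2. Dry the top surface and smooth optical qPCR film across it, pressing around all wells.
3. List wells with trapped air and omit them, because bubbles can distort movement detection.
4. Recalibrate thresholds against day and night footage with the film attached.
5. Record without opening, feeding, or refilling.
6. Inspect the larvae afterward, and omit wells that leaked or developed bubbles.

Verification: Normal siblings should keep high daytime activity through day 7. Otherwise, recheck health, temperature, and the seal, and compare sealed and open sibling plates. Run a pilot before using older fish, longer assays, smaller wells, or different film.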